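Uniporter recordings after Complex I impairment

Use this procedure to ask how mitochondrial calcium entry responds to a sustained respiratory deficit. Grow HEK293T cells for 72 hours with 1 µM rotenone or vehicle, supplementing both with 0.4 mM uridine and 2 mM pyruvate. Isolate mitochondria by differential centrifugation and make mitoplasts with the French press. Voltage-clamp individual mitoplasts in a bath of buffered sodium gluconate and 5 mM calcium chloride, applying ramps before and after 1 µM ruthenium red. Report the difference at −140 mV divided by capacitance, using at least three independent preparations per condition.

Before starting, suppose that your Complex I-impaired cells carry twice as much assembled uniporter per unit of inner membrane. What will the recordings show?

Let's follow the channel from the cell to the final number. We start with twice as much assembled uniporter per area of inner membrane. Centrifugation loses some mitochondria, and the French press ruptures the outer membrane, but the channel stays embedded in the inner one. Could we selectively lose the affected mitochondria? To erase the difference, we would have to patch mostly organelles that had escaped the response. With every cell exposed for three days, and pyruvate and uridine supporting survival, that seems unlikely. A lower yield alone doesn't change channel density.

Next we follow the rotenone, in case it acts on the channel directly. It is lipophilic, so some may remain in membranes or on Complex I, but most free drug is left behind during isolation and dilution into the bath. The residue would have to block half the current to hide a doubling, and we have no particular reason to expect that. Adding rotenone acutely to control mitoplasts would check it. An unintended action during culture would affect our explanation of why channel density rose, but not the current those channels carry.

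Now we follow the calcium. In intact cells, a weakened membrane potential could reduce uptake despite the extra channels. Here the clamp sets the voltage, and the pipette solution replaces the matrix contents, so both groups have the same driving force. Gluconate binds some bath calcium, equally in both, and leaves far more than is needed to relieve MICU gatekeeping. Ruthenium red at 1 µM blocks essentially all uniporter current, so subtraction removes stable leak. Dividing by capacitance then corrects for membrane area, including any difference in mitoplast size.

We should see about twice the inward, ruthenium red-sensitive current density at −140 mV in mitoplasts from rotenone-treated cells. The ramps should keep the same inwardly rectifying shape, scaled up roughly twofold.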